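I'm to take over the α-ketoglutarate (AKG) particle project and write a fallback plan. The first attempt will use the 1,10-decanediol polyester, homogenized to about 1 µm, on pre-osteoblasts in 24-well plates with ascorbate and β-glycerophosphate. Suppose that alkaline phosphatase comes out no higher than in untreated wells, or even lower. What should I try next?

My reflex would be to add more. But the active molecule is chained to a partner in a fixed ratio, so I can't raise one without the other. When a carrier's own fragments work against its payload, increasing the dose increases the interference too.

The partner here is decanediol, and these cells readily take up the particles. Suppressed alkaline phosphatase is what this polymer gives, probably owing in part to the diol's toxicity. I could exhaust a whole dose series and drop AKG without ever having tested it fairly.

So I'll replace the diol, giving up slow hydrolysis as my criterion in favour of what the cells can bear. With 1,8-octanediol, the effect turns to promoting differentiation. I'll use equal masses of diol and AKG, at 120 °C under vacuum for 36 hours.

Smaller and more hydrophilic particles do better still, so I'll sonicate for two minutes and titrate around 20–30 µg per well. A second batch will include 6 kDa polyethylene glycol at the same mass as AKG, aiming for about 13% incorporation by weight. That batch must use octanediol too, since adding polyethylene glycol to the decanediol polymer only softens the suppression.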